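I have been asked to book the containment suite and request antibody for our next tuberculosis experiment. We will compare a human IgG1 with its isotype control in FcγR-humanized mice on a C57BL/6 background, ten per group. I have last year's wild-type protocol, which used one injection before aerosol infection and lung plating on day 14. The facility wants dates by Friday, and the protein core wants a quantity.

Both requests depend on the harvest date, and I shouldn't inherit day 14. Despite their background, these mice can carry fewer lung bacteria than wild types then, catching up around week four. Low controls could hide protection. I'll book day 21, with 50 μg intraperitoneally on days −1 and 10 to maintain exposure. That finishes before anti-human antibodies typically rise, at four to five weeks. I therefore need 1 mg of each antibody, plus overage. The timing evidence is thin, so I'll check that our controls sit well above the detection limit.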